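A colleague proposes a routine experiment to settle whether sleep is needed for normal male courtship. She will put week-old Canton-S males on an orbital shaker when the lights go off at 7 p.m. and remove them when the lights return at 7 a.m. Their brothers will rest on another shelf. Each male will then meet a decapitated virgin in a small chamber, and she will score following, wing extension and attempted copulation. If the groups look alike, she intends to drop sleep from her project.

The assay is suitable, but the schedule would probably make her drop sleep for the wrong reason. Canton-S males shaken over just the night, ZT12-ZT0, court about as usual the next morning. They court less when those twelve hours run from ZT16 to ZT4, and far less after sixteen hours. Her design suits a question about one disturbed night. For her broader question, I recommend these changes.

1. Randomly divide the males into three groups with the same food, housing and lighting.
2. Shake the first from 3 p.m. to 7 a.m. (ZT8-ZT0), intermittently, for about 15 seconds in each minute. This is the change that matters most, and it lets her keep her morning session.
3. Shake the second from 11 p.m. to 7 a.m. (ZT16-ZT0), at the same intensity, for 30 seconds in each minute. Both groups accumulate 240 minutes of shaking and stop together. Resting brothers alone could not show whether a deficit simply reflected how much the flies were shaken.
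4. Leave the third undisturbed.
5. At about 7:30 a.m., record all three groups with females for ten minutes, and score the fraction of time spent courting without knowing the group.
6. Extract walking speed from the recordings. Males shaken for sixteen hours remain mobile but are slower, so she should describe the impairment as extending beyond courtship.
7. Compare the first group with each of the others. She should expect it to court much less than either. Males on the compressed schedule lose less sleep and show no rebound, whereas those on the long schedule do rebound.

A longer disturbance could also be more stressful or tiring, so she will need a non-mechanical deprivation method before crediting sleep loss alone. For this run, she should move the start to 3 p.m., add the 11 p.m. group, and keep sleep in the project.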